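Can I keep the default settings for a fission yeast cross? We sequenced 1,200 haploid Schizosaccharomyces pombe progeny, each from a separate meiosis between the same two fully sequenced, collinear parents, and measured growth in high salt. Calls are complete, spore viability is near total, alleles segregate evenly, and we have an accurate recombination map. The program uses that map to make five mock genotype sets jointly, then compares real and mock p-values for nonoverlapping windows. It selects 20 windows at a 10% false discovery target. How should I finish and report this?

Start by matching the generator to the way your genotypes arose, because the error estimate rests on that match. Yours fits. Each chromosome switches between two known parents, and fission yeast has essentially no crossover interference. A Markov chain with your map's recombination fractions therefore describes the inheritance itself, and you can keep the defaults.

The mock genotypes are known as knockoffs. Trouble arises in population sequencing, where a fitted hidden Markov model compresses a complicated ancestry and may miss correlations with causal variants. With marginal p-values, even a 50-state model can overshoot the target for both common and rare alleles. There you would turn to sequential regression knockoffs and validate them with your chosen score. Your two-parent cross has no such unknown ancestry to approximate.

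The routine analysis goes like this.

1. Treat variants that almost never recombine as one unit, since the cross cannot tell them apart.
2. Retain the five jointly generated knockoff sets. At your target, using five lowers the smallest possible discovery list from ten windows to two.
3. Test the real window and its five copies in the same way, including any batch covariates, and take −log10(p) for each.
4. Call the highest of the six scores the winner. Its margin is that score minus the median of the other five.
5. At each candidate cutoff t, count margins of at least t won by real windows (R) and by knockoffs (K).
6. Take the lowest cutoff satisfying (1 + K)/(5 × max(1, R)) ≤ 0.10, and list the real winners that reach it.

Report 20 windows selected at a 10% false discovery rate, with roughly two allowed for as false. That figure is a guide based on an average, and it does not identify which windows are wrong. State the map, test and number of knockoff sets in your methods.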